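How can a real effect average out to almost nothing?

Two bacterial strains may tolerate slight suppression of a vital gene very differently, yet fare equally badly at every stronger level. A score averaged over all levels then shows hardly any difference between them.

Some sedative-like compounds scarcely alter a nerve receptor's current, but inhibit it once one binding site is blocked. Enhancement through that site probably offsets inhibition through another. Both readouts add together things that respond differently.

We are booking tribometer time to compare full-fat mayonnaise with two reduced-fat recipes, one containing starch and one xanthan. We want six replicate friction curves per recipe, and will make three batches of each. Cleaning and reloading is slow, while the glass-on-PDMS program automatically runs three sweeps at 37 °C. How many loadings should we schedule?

The count depends on whether serial readings can be merged, and merging unlike readings pulls a localised effect toward zero.

| Case | Effect of interest | What obscures it |
|---|---|---|
| Bacteria | Gap at slight suppression | Similarity at stronger levels |
| Receptor | Inhibition | Probable enhancement |
| Mayonnaise | Full-fat advantage in sweep 1 | Similarity in later sweeps |

Mayonnaise is closer to the bacteria, as dilution is enough. Friction can drop further in thickened recipes as they are worked. Counting two loadings as six curves would thus flatter them and overstate replication, while three loadings with first sweeps discarded could nearly abolish the gap.

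Consecutive sweeps record successive states, so a loading supplies only one replicate of each. Schedule six fresh loadings per recipe, two per batch, making eighteen. Allow five minutes of rest before every sweep. Keep the first, average only sweeps bearing the same number, and base recipe conclusions on the three batch means for each sweep.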